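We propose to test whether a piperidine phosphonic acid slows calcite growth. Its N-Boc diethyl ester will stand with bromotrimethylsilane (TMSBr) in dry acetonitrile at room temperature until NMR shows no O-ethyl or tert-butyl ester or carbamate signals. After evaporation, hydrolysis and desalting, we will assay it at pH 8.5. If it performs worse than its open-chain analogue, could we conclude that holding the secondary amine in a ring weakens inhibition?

Incomplete deprotection is the obvious objection, but your NMR endpoint answers it. My concern is that one operation uncovers a reactive site while leaving the detached fragments in the vessel. Conditions chosen for one transformation act on anything susceptible, and the extra products can travel with the intended one. In RNA sequencing, for instance, an unblocked primer yields byproducts that pass for real RNA tags, possibly because the enzyme copies the primer itself.

Here the fragments are ethyl bromide and the site is the ring nitrogen. You could assay less secondary amine than you weighed, and blame the ring for the behaviour of an N-ethyl contaminant.

This alkylation can occur at room temperature, and leaving out base is no dependable protection. Please include both 3-mercaptopropyl silica and triethylamine from the outset, starting with three to four equivalents of thiol, six of base and five of TMSBr. Filter off the silica before workup. Before interpreting any assay, examine the desalted product for a species 28 mass units heavier and an N-ethyl methylene near 3.2 ppm.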